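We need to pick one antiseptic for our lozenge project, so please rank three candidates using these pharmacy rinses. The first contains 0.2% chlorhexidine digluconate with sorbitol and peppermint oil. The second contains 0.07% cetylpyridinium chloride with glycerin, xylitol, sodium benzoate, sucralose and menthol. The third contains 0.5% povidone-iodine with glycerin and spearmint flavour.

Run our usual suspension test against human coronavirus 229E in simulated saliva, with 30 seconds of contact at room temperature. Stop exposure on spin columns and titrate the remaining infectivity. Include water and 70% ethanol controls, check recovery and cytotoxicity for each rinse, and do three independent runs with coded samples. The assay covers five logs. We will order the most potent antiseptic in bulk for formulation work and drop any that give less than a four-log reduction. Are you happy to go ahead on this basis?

The assay itself looks sound to me. Spin columns with recovery and cytotoxicity checks address carryover and false killing, the controls anchor both ends, and five logs is enough to see a four-log reduction, provided toxicity does not narrow the range.

My concern is that a suspension test of this kind judges a finished product, while we would be using it to buy an ingredient. That only works if each rinse behaves like its antiseptic alone. I doubt that sorbitol, glycerin or the sweeteners matter much, and the flavours are probably too dilute to kill much virus in 30 seconds. Sodium benzoate is harder to dismiss. Its anion can pair with cetylpyridinium and alter its micelles and free concentration, which could change how quickly it attacks the envelope. I cannot predict the size or even be sure of the direction of that effect, but cetylpyridinium could plausibly land near four logs, where a modest shift would decide its fate. None of our controls would reveal this, and three runs would simply reproduce it.

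I expect povidone-iodine to do well and chlorhexidine to be weaker, though I hold that loosely. The contact time adds another risk, because 30 seconds represents a gargle, whereas a lozenge dissolves over several minutes. We could discard a slower agent that would work perfectly well in our product.

So I would not order or drop anything on the rinses alone. I will run the three pure antiseptics alongside them, at matching concentrations in the same simulated saliva and with the same checks, and add a five-minute contact time. I will apply the four-log cutoff to the pure compounds at five minutes and use their 30-second results to separate any that reach the assay limit. Where a rinse and its ingredient disagree, the bulk order should follow the ingredient.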